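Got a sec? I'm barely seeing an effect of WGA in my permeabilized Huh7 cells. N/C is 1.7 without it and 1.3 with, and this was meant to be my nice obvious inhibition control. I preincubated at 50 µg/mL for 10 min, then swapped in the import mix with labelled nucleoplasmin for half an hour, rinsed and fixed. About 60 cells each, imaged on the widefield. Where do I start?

Start with your uninhibited sample. An N/C of 1.7 is low for nucleoplasmin, so WGA may be working with little signal to suppress. Run complete mix, WGA and a no-energy control with apyrase, then compare background-subtracted nuclear intensities at identical exposures.

1. Cytoplasmic signal and widefield haze may be compressing the ratio. Check your existing images: if nuclei are much dimmer with WGA, the control worked. Report nuclear intensity, and if the cytoplasm is bright, reduce sticking with less cargo and either 0.01% Triton X-100 or 10 mg/mL BSA in the import mix. That little Triton can leave nuclei sealed, but tolerance may vary, so confirm that yours exclude 70 kDa dextran after the full incubation.
2. Import may be weak. If complete mix barely beats apyrase, use fresh cytosol or factors and fresh ATP, GTP and regenerating system at 30°C. Check that 70 kDa dextran enters the cytoplasm but stays out of nuclei, and retitrate digitonin if it doesn't.
3. The block may be incomplete, since you removed the free WGA. If WGA nuclei remain well above the apyrase control, use 200 µg/mL in both the preincubation and the import mix. Sample at 10 minutes too, because inhibited nuclei can catch up once controls plateau.

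Shrink your nuclear masks slightly so cargo at the envelope doesn't count as imported. If import is strong but WGA still disappoints, try a fresh stock, or use the dominant-negative importin β fragment 45-462 as your pore blocker.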